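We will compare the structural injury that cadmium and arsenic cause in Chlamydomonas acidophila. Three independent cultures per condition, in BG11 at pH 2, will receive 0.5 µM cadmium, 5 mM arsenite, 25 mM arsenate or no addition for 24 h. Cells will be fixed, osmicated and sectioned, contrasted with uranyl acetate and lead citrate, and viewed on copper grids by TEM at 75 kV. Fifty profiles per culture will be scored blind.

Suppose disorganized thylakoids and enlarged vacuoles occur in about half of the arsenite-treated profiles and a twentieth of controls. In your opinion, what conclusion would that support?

I first wonder whether the preparation could produce what is being scored. Osmium, uranyl acetate and lead citrate can all leave electron-dense deposits, which would matter if dark granules were being identified as accumulated arsenic or cadmium. Here, though, the endpoints are thylakoid organization and vacuole size. Stain precipitate can obscure a membrane, but it cannot rearrange thylakoids or enlarge a vacuole in an embedded cell, so I can set that aside.

Fixation and sectioning are more relevant, since osmotic stress can swell compartments and oblique cuts can blur thylakoids. But the controls undergo the same processing and show these features in only about 5% of profiles. An artefact would have to be ten times as frequent in the arsenite samples, across independent cultures scored blind. Treated cells might be somewhat more fragile during fixation, but that would itself point to injury.

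I also consider whether the addition changes the medium. At 5 mM, unadjusted sodium arsenite would consume roughly half the free acid, raising pH 2 to around 2.3 as a rough estimate. That remains comfortable for this acidophile, and the added osmotic load is small. Neither is a credible explanation for damage in half the profiles.

I would conclude that 5 mM arsenite for 24 h causes substantial structural change in C. acidophila, with chloroplast injury and vacuolar enlargement in about 50% of profiles against 5% of controls. Those percentages describe sections, which can miss damage elsewhere in a cell, and they do not measure death or show that the vacuoles store arsenic. The cadmium and arsenate scores can be compared in the same way, with any ranking applying to these particular exposures, since the concentrations differ too widely to read it as relative potency.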